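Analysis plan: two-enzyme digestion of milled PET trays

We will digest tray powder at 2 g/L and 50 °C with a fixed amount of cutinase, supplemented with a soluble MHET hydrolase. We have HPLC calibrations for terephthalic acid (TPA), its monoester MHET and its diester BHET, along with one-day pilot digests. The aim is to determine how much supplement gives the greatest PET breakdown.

Dose will be analyzed separately at each sampling time, because even a little free MHET hydrolase can interfere immediately, whereas relieving inhibition pays only after MHET accumulates. Conversion may fall with dose at 24 hours, despite purer TPA, and peak at an intermediate dose around 48.

We will sample supplement-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at 12, 24, 36 and 48 hours. Conversion, calculated as 192.2 g/mol × moles of (TPA + MHET + BHET) / initial PET mass, will be divided by the time-matched unsupplemented value. Because published evidence is mixed, an independent series will check the dose chosen for our harvest time.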